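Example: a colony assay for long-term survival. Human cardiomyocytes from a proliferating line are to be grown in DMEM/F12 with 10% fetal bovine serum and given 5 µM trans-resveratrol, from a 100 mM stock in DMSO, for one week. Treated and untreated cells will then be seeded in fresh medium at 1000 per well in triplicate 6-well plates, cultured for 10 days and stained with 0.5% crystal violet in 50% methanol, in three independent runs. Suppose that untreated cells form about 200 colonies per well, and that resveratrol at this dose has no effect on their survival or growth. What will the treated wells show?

Besides resveratrol, your treated cells receive DMSO, which the untreated cells do not, so any solvent effect would not cancel. Going from 100 mM to 5 µM is a 20,000-fold dilution, however, leaving 0.005% DMSO. Effects on growth in most cell lines need a few tenths of a percent or more, so you are roughly 20 times below even the customary 0.1% limit. The colonies also form in fresh medium without further dosing. A matched vehicle control would be tidy, but its absence should not move the count.

The two cultures could also reach seeding in different conditions. If one were more confluent after the week, it might attach less well or give more clumps, and 1000 counted cells would not mean the same number of colony founders. That would require a difference in growth or handling, though. Under your assumption they grow at the same rate, so with the same feeding and passage schedule they should plate equally well. Losses from trypsinization and sparse seeding really are shared.

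You should therefore see about 200 colonies per treated well, similar in size and crystal violet staining to the untreated ones. That corresponds to a plating efficiency of about 20% in both groups and a surviving fraction close to 1. Individual wells will differ by roughly 15 colonies from sampling alone, and somewhat more with pipetting, but there should be no consistent direction across the three runs.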